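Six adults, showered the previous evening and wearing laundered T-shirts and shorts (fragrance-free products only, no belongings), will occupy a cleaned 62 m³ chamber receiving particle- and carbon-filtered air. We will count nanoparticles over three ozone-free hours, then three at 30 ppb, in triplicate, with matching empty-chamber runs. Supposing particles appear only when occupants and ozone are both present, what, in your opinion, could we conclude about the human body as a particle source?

I start with what the comparisons remove. Occupants without ozone give no detectable nanoparticles, so direct release does not explain the signal. Ozone without occupants gives none either, so the chamber and supply air are insufficient. Something arriving with the people must react with ozone. Skin oil is a strong candidate, since squalene and unsaturated fatty acids react rapidly with it, and further oxidation of the products can yield vapours that nucleate.

Could fragrance terpenes be responsible instead? Limonene and ozone certainly form particles, and empty runs would miss anything carried in. But there would have to be enough left to drive nucleation after fragrance-free products, laundered clothes, no belongings and three hours of ventilation before the ozone starts. I would expect only traces, whereas six people present roughly ten square metres of skin and clothing, with skin oil continually replenished. Fragrance is therefore an unlikely main source.

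I also wonder about the clothes themselves, since they are absent from the empty chamber. Clean fabric consumes some ozone, but it would need a substantial reactive residue to rival the exposed skin and hair. After hours of wear, much of its reactivity should come from transferred skin oil, which is still of human origin.

I would conclude that people are a source of precursors that form nanoparticles in the presence of ozone at a realistic 30 ppb, most probably through oxidation of skin lipids on the body and worn clothing. The counts alone do not identify those compounds or establish the yield in ordinary rooms, where existing particles scavenge vapours and new clusters. Within the size range measured, the body is an indirect, ozone-dependent particle source, with no detectable direct emission.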